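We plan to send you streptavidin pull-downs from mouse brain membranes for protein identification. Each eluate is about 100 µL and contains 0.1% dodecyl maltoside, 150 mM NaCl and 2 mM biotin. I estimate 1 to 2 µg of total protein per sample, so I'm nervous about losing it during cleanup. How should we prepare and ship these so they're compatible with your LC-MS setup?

Please send the eluates frozen, just as they are, and leave the cleanup to us. The dodecyl maltoside, salt and biotin can all be removed in one step, and 1 to 2 µg is enough for identification. Don't precipitate, dialyze or spin-concentrate them, since that is where you would most likely lose the protein.

Collect each eluate directly into a 1.5 mL low protein binding tube, making sure no beads carry over. Snap-freeze, store at −80 °C and ship overnight early in the week, with the tubes boxed in enough dry ice for three days. Don't add carrier protein, and keep Triton, NP-40 and Tween out of the final washes. Wear gloves and use fresh buffers to limit keratin.

I would process them by SP3, which captures protein on magnetic beads and works well at this scale. We would add SDS to about 1%, reduce and alkylate, bind in 50 to 80% ethanol, wash with 80% ethanol and digest overnight with about 50 to 100 ng of trypsin. An S-Trap micro column is a good alternative. If detergent persists, running the sample a short way into a gel and digesting that slice is a dependable fallback, though recovery is lower.

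Include at least three biological replicates and matched negative controls, because brain contains abundant endogenously biotinylated carboxylases and sticky proteins. Enclose a sheet listing the samples, full buffer composition, bait sequence and labeling chemistry. If you can spare an extra eluate, we can test recovery on that first.

Finally, keep the beads. Biotin at 2 mM releases streptavidin-binding tags and desthiobiotin well, but truly biotinylated proteins mostly stay bound. If that is your label, blot 5 to 10% of an eluate alongside a little of the beads boiled in sample buffer. Should most remain bound, wash the other beads three times in detergent-free 50 mM ammonium bicarbonate and send them too for on-bead digestion.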